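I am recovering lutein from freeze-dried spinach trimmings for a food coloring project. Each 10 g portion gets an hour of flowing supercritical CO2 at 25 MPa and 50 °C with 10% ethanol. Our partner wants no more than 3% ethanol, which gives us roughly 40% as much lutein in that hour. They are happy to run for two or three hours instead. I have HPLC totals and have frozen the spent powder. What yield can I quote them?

Hold the quote until you have followed the 3% extraction over time. Extrapolating toward the total obtained with 10% presumes that all the same lutein is accessible, only more slowly. Less ethanol can also reduce the amount at which extraction levels off, possibly because the tissue holds on to some solute, though that explanation is unproven. Findings vary across materials and laboratories, so spinach needs its own check.

1. Extract fresh portions at both ethanol levels for three hours. Collect every 15 minutes for the first hour and every 30 thereafter. Shield the fractions from light, and use standards that cover the weakest ones.
2. Add up lutein per gram of powder and plot it against solvent used per gram, F = flow × time / powder mass. Do not divide by each run's final yield, as that erases the difference you need to see.
3. Describe each run with Y = A × (1 − exp(−kF)). Let both the limiting yield A and the rate constant k differ, unless the curves clearly come together.
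4. Base the quote on 0.40 × (3% yield at the proposed time / 3% yield at one hour). Should that curve be nearly level after an hour, two hours will give only around 45% of your present yield. Should it continue upward after the 10% curve stops, a long run could come close to matching it.
5. Re-extract the 3% residue with 10% ethanol. If lutein had stopped emerging and now reappears, the weaker fluid was leaving it behind. Your frozen powder cannot settle this alone, since those runs may have ended mid-rise.
6. Test ethanol, temperature and pressure in combination, using a Box-Behnken layout with replicate center runs. Their effects interact, and higher pressure may reduce the need for ethanol.

Offer your partner the permitted condition with the highest plateau, stopped when further solvent brings little return.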